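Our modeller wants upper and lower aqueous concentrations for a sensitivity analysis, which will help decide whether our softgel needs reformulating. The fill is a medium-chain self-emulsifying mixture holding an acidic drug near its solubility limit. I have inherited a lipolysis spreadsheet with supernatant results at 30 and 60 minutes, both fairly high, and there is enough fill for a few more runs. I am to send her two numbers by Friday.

Aqueous drug from a fill like this can peak before digestion, crash within minutes of enzyme addition, and then climb partway back. Fine droplets initially count as aqueous, until drug shifts into dense oil and precipitate. My spreadsheet may show only the recovery, giving her a falsely reassuring floor.

So I need fresh draws just before pancreatin and about 5 minutes after. As the pattern comes from just one acid and its salts, my first run will also cover 2, 10, 15, 30 and 60 minutes, and I will repeat at whichever time is lowest.

I will inhibit lipase straight away, spin everything identically and keep the pipette out of the oil above the pellet. Unspun aliquots give me percent aqueous, as 100 × supernatant / total, with dilution accounted for. The top value should be nearly the total and the bottom much less, or I will recheck my timing.

She will get both absolute concentrations, with a warning that they include droplet and micellar drug and cannot be treated as free concentrations.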